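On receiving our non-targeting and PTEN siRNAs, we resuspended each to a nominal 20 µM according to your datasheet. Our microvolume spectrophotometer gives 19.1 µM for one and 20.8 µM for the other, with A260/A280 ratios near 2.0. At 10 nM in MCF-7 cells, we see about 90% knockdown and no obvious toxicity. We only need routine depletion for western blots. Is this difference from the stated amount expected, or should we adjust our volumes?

Yes, that difference is expected, and you don't need to adjust your volumes. Both readings are within 5% of nominal, which is ordinary variation from resuspension, pipetting and the measurement itself. Your transfections work out to about 9.6 and 10.4 nM, too small a difference to matter on a western blot. An A260/A280 near 2.0 is normal for RNA, and 90% knockdown without obvious toxicity shows that the PTEN siRNA is doing its job.

Label both stocks as 20 µM and keep your current protocol. For 10 nM, that means 1 µL of stock per 2 mL of final medium in a six-well plate. For smaller wells, make a master mix or a fresh 2 µM working dilution, since pipetting less than 1 µL can easily introduce more error than the difference you measured.

Store the stocks in small aliquots at -20 °C or below, using RNase-free tubes and tips, and mix and spin them briefly after thawing. Harvest at whichever time gave you 90% knockdown, typically 48 to 72 hours, and keep the seeding density and amount of transfection reagent the same for both siRNAs.

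If knockdown weakens later, check cell density, passage number and the age of the transfection reagent first, then try a fresh siRNA aliquot. Remeasuring is only worthwhile if a tube has visibly lost volume or you suspect a dilution error.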